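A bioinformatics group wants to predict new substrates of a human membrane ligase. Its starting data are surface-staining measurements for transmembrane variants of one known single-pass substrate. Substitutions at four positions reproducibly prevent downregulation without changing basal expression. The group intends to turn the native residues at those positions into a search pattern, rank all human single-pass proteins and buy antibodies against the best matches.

The search assumes that those native residues are needed, so consider what the data imply.

1. A mutant's defect combines the effect of losing the original residue with that of introducing another into the surrounding helix.

2. One measurement cannot separate two effects. The first could be zero, even for a conservative, ligase-specific mutation.

3. The explanations diverge when the native sequence is removed altogether. A required motif would vanish, whereas a merely permissive helix could be exchanged harmlessly.

4. Therefore, substitute equal-length polyvaline for the hydrophobic segment, preserving anchors, juxtamembrane regions and cytoplasmic lysines. Verify similar surface abundance.

5. Let M, P and B be geometric mean staining without ligase, with ligase and without substrate. The starting signal is log M − log B, so the fraction lost is 1 − (log P − log B)/(log M − log B). Compare this with wild type and a resistant tail truncation.

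If susceptibility survives, abandon the pattern, checking any native valines with polyleucine. If it is lost while another ligase still acts, test the candidates by restoring them before ordering antibodies.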